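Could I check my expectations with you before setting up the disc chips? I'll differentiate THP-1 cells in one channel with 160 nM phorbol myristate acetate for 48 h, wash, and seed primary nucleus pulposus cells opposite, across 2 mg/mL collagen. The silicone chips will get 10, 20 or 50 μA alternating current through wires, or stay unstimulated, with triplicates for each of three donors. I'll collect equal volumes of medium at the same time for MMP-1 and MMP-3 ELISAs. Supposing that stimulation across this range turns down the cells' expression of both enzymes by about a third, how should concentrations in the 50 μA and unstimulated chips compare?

Let's start with what sets concentration: the amount secreted, divided by the volume. We have matched volumes and timing, so lower expression should carry through to the ELISA unless something else changes.

Could the current kill cells and lower secretion that way? To mimic our effect, it would have to remove about a third of the producers. If we take a rough channel resistance of 10 to 100 kΩ, 50 μA dissipates only 0.025 to 0.25 mW, which a chip readily sheds. Balanced alternating current also limits electrolysis products, provided we use inert wires and avoid very low frequencies. Killing on that scale is unlikely, and an endpoint live/dead stain would confirm it.

We might also wonder about enzyme retained in the collagen, especially MMP-1. Both arms have the same gel, so a similar fractional loss leaves the ratio intact. Enzyme made before stimulation would dilute the difference, but starting the collection in fresh medium keeps that small.

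So we should expect MMP-1 and MMP-3 in the 50 μA chips at roughly two-thirds of their unstimulated concentrations, compared within each donor. Under our assumption, 10 and 20 μA should look much the same.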